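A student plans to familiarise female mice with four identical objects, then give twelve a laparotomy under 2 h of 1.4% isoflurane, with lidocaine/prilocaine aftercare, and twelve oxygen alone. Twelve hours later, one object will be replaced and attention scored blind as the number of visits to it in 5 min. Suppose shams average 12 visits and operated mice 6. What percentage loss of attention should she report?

The arithmetic gives me (12 − 6)/12, or 50%, but I need to ask what a visit measures. Object exploration tests were developed in animals that move freely and want to explore. A raw count can stand for attention only if both groups are about equally able and willing to walk around.

These mice will be twelve hours past abdominal surgery. Isoflurane clears quickly, so I doubt that much sedation remains. The wound is another matter. Lidocaine/prilocaine mainly numbs the skin for a limited time, leaving deeper pain and the inflammatory response largely untreated. Both commonly reduce walking, rearing and exploration at this stage, and the oxygen-only shams have neither.

How large would that effect need to be? Halving general exploration would explain the entire result, and that is plausible so soon after laparotomy. If shams made 12 of 30 total object visits to the new object, and operated mice made 6 of 15, both would direct 40% of their visits to it. If operated mice instead made 6 of 30, their preference really would have fallen. The planned score cannot distinguish these cases, and blind scoring does not help with that.

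So I would not report any percentage loss of attention. She can report 50% fewer visits to the new object, probably due at least partly to reduced activity. To assess attention, she should score all four objects, compare the new object's share of visits or exploration time between groups and against the 25% chance level, and record distance travelled to check mobility.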